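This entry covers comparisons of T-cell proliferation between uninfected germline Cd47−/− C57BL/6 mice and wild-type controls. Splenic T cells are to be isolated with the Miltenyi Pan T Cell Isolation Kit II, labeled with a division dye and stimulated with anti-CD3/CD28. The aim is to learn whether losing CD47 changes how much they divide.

Plate equal T-cell numbers and gate the readout on T cells.

1. Stain both preparations for viability, CD3, CD4, CD8 and NK1.1 before labeling. Immature NK cells lack the cocktail's targets and slip through, and knockouts carry more.
2. Divide the desired T-cell number by the CD3+ fraction of live singlets, and plate that many live cells. Equal totals would compare different mixtures.
3. Restain at harvest and report dye dilution within NK1.1-negative CD4+ and CD8+ cells. Stimulation lowers surface CD3, and NK1.1+ cells also divide, especially in knockout wells.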